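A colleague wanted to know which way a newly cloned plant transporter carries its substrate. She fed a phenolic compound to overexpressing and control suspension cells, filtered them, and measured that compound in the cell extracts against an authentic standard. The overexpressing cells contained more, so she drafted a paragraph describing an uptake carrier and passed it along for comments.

Her measurement cannot establish direction. Plant cells often convert phenolics rapidly into stored glycosides, which her assay misses. An exporter can shrink that much larger pool while raising the free compound, so cells that look fuller may hold less overall. She should quantify the parent plus its conjugates, in moles per incubation, in both cells (C) and medium (M), then compare C/(C + M) between lines. Higher retention with less in the medium would support uptake, whereas lower retention with more outside would support export. Until then, the paragraph should leave direction open.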